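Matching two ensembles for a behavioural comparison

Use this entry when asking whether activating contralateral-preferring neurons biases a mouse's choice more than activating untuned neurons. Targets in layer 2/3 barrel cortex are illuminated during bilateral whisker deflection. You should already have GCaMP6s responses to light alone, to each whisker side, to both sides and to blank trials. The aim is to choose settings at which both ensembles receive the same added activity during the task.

1. Classify every target by side preference and responsiveness, using separate trials. Even ensembles picked for tuning can be mostly untuned.

2. Measure each class's mean response to light alone, P, and bilateral deflection alone, S. Matching P is insufficient, because touch suppresses the classes unequally.

3. Predict a combined response of P + S for well-driven contralateral cells, which sum about linearly and need no discount for inhibition. Use P + S − D for untuned and ipsilateral cells, starting with D near 0.1 ΔF/F.

4. Subtract S to obtain the added activity, then weight by each class's share of the ensemble. At P = 0.30, driven cells gain 0.30 and the others only 0.20. This unequal dose could pass for an effect of tuning on choice.

5. Interleave light, whisker, combined and blank trials, because the starting value is thinly supported. With C as the combined response, calculate D = P + S − C.

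6. Adjust power until C − P + P − S, or simply C − S, matches between ensembles. Remeasure after each adjustment, since D may change with P.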